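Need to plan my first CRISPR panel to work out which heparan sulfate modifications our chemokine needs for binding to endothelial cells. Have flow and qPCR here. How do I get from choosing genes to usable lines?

Start with EXT1 (all heparan sulfate), NDST1 (N-sulfation), HS2ST1 (2-O) and HS6ST1 (6-O), plus a nontargeting control. Check paralogs by qPCR, as NDST2 and HS6ST2 may need co-targeting. First confirm that heparinase reduces chemokine binding.

Use immortalized endothelial cells, since primary cells senesce during cloning. Electroporate Cas9 ribonucleoproteins with two or three guides per gene against an early shared coding exon. Sequence the pools and test binding after 7 to 10 days, detaching with EDTA because trypsin strips proteoglycans.

Pools above about 80% knockout are enough for screening. For hits or poorly edited pools, sort single cells, keep three clones with all alleles disrupted, and confirm by cDNA rescue. Allow about three months.

Stain with 10E4 alongside, and outsource disaccharide analysis, because losing one sulfation often shifts others. If you add HS3ST1 (3-O), unchanged binding rules out only its products. Other 3-O-sulfation can persist despite negative paralog qPCR and antithrombin staining, and measuring it needs tetrasaccharide LC-MS/MS.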